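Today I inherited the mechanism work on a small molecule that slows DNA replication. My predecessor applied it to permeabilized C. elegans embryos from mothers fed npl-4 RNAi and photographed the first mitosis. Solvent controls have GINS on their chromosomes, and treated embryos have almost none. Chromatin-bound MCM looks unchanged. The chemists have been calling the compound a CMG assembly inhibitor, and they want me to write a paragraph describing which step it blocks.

These pictures arise because helicases made in S phase stay on DNA when unloading is blocked. Yet losing an activator can also leave mitotic chromosomes bare, so I cannot name the step from them.

I need the period just after meiosis II, when unwinding normally loosens the condensed chromosomes. Either kind of inhibitor should delay that loosening, and GINS will tell them apart.

I will leave out npl-4 RNAi, add compound before meiosis ends, and film histone and GINS near the polar body through decondensation. Solvent, cdc-45 RNAi and mcm-10 deletion will be my standards for normal initiation, blocked assembly and late activation. I will measure the delay and GINS enrichment over nucleoplasm.

If lingering chromosomes lack GINS, with licensing and nuclear GINS intact, I can write "assembly." If they retain GINS and CDC-45, I will write "probably activation."

I am extrapolating from genetic depletion, so I must check that the drug enters promptly and meiosis finishes normally. An assembly block would also conceal any further effect on activation.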